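About half of the "GABA" peak in an edited brain spectrum comes from macromolecules. Leave them out of the model, and the fitted GABA signal can widen, probably swallowing them and a neighbouring feature, while the fit looks excellent.

Cell growth estimated from a family tree can go similarly astray. Freezing a roughly clustered tree and refitting its dates can inflate the rate, possibly because misplaced cells push divisions early. In both cases, the estimate pays for a mistake in something held fixed.

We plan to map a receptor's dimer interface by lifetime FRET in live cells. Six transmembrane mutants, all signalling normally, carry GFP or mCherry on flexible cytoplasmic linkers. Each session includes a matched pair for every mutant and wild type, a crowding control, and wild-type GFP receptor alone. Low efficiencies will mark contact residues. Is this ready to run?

One construct supplies a constant for six others, so any difference in that constant will surface in the results. Here it is the unquenched lifetime, imposed like the signal list or the tree, and efficiency takes up its error. A mutant quenched from 2.8 to 2.4 ns has 14% FRET, but scores zero against a 2.4 ns reference. An irrelevant residue would join the interface.

The plan needs six more transfections. A substitution far from a flexibly linked GFP can shift its donor-only lifetime as much as FRET does, despite normal signalling. Nobody knows why or how often. Express every variant as donor alone in every session, and calculate E = 1 − τDA/τD from its own amplitude-weighted lifetimes with and without acceptor.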